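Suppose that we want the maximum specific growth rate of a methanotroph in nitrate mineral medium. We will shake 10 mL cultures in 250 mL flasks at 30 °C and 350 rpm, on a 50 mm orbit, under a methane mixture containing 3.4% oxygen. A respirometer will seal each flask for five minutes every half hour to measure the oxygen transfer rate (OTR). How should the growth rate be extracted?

Begin with the supply: a growing consumer draws on a small reservoir whose renewal is interrupted. Where consumption lowers a reservoir appreciably, the force driving delivery falls as the need for it rises, and a limit can set in by degrees.

Here the reservoir is the headspace. The same uptake removes about six times the share of its oxygen that it would in air, and the level falls both within closures and across cycles. This probably helps to bend the curve early, although the cells' oxygen affinity may contribute. A fit extending to the plateau would include restricted growth and give too low a rate.

With this gas, expect a shoulder lasting hours in place of the sharp corner familiar from air. The plateau should lie near 14 mmol/L/h. At that rate, one closure consumes 14 × 0.010 × 5/60, or 0.012 mmol, of roughly 0.32 mmol available. That is under 4%, but a small dip does not guarantee a corner, so inspect the raw oxygen trace for drift between cycles as well.

Then plot ln(OTR) against time, and select only the straight portion. Exclude everything after the points begin to fall below that line, even though OTR is still climbing. Report the slope of the straight portion as the growth rate.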